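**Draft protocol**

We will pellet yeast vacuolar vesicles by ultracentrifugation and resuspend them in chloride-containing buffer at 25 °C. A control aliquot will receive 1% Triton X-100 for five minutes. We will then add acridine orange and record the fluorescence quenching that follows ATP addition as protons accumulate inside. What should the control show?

**Comments**

This control assumes that damage removes signal, which is unsafe whenever a sturdy remnant remains detectable. Collagen IV still registers strongly in mass spectrometry after collagenase, probably through its resistant ends. Similarly, extracellular vesicles briefly given Triton before CFSE labeling and size exclusion can still produce bright cellular puncta, possibly from surviving vesicles or aggregates.

Here, however, no remnant can carry the signal. The response requires a proton gradient, which aggregates cannot hold and which Triton collapses even in membranes it leaves undissolved. Expect no ATP-driven quenching, and proceed as drafted.

1. Record each aliquot's baseline with dye.
2. Add ATP and follow the fluorescence.
3. Use the Triton trace as the no-gradient blank.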